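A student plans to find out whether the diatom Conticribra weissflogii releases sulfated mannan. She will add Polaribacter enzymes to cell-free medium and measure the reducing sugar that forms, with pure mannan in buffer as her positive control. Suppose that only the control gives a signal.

**Is mannan absent from the medium?**
She cannot tell. There are anecdotal signs that these enzymes can digest pure mannan yet fail on unpurified medium, and nobody has settled why.

**How should she prepare it?**
She should concentrate and purify it by anion exchange, washing off other glycans at 0.5–1.2 M NaCl, then collecting and desalting the 1.35–2.5 M fraction.

**When does a negative count?**
A small mannan spike must add equal signal in sample and buffer, and a dilution series must show adequate sensitivity. Then she reports "not detected" with the limit. Otherwise she enriches and repeats.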